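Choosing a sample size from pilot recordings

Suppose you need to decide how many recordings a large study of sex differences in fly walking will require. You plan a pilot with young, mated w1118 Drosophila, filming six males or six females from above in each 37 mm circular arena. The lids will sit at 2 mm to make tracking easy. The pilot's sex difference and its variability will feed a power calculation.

A power calculation inherits any distortion in its pilot. Compared with 3 mm, a 2 mm ceiling shifts female locomotion about one and a half times as much as male locomotion, relative to normal variation, so the difference you plan around can depend on the lid. Give both pilot and study 3 mm of headroom. Average each metric over the six flies, which largely tolerates identity swaps. Separate the outer 3 mm from the centre, because pooling them can hide effects. Then calculate the number of videos needed, counting each as one observation.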